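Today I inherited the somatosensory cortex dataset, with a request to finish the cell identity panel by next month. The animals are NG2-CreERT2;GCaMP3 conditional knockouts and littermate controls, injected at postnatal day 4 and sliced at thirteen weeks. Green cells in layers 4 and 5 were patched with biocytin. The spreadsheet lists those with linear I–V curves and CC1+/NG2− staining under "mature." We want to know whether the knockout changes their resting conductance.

Thirteen weeks is plenty of time to make myelin, so I understand the heading. But a cell only reached this spreadsheet if someone could see it, and oligodendrocytes lose GCaMP3 brightness as they mature. Possibly almost none of ours were myelinating. Neither CC1 nor linearity helps, as both are already present during differentiation. I'm renaming the column "differentiating (putatively premyelinating)" and putting the fluorescence selection in the legend.

What I lack is myelin basic protein (MBP) staining. I'll give the stored slices four nights in primary with 1% Triton, then image at 0.3 µm steps and read individual planes so that passing myelin doesn't fool me. Unstained branches count as negative only if myelin beside them is labeled. Any fill that runs into MBP+ sheaths gets moved to "myelinating."

The loss of brightness is only a qualitative observation, with no established mechanism, so I want anti-GFP on fixed sections from both genotypes. If sheath-bearing cells show up only then, that supports our having overlooked them. Meanwhile, I'll limit any conclusion about conductance to differentiating cells.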